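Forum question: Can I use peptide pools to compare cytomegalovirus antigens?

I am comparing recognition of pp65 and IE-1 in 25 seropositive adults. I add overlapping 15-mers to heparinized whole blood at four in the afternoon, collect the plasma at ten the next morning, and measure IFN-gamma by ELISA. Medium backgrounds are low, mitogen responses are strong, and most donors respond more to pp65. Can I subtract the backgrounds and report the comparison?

Best answer: Yes. Peptides become a concern when whole blood is cultured for about a week, because they probably degrade before they can sustain the response, and recombinant protein is then preferable. Even that finding is tentative and varies by lab, so anyone extending the culture should check a known antigen in both formats at both durations. Your incubation lasts eighteen hours, and peptides work well over that period. Keep your pools, subtract each donor's medium value, and compare the antigens within donors. Describe the result as mainly reflecting circulating effector cells.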